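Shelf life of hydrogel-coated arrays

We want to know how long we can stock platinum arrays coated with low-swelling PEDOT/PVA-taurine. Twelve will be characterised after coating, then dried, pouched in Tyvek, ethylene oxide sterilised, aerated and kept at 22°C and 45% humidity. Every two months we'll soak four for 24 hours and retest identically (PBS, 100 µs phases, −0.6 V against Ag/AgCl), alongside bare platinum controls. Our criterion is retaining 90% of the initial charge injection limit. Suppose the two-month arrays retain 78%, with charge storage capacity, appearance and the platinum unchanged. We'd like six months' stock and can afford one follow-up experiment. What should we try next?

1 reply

Your 78% compares a freshly coated array with one that has been dried, sterilised and stored, so the useful question is which interval contains the loss. Unchanged platinum argues against drift in the reference electrode or pulse equipment. Preserved charge storage capacity and appearance also make major delamination or PEDOT oxidation unlikely, which weakens the case for spending your experiment on oxygen barrier packaging.

Slow voltammetry gives ions seconds to reach the polymer, whereas your pulses allow 100 µs. The pattern therefore suggests that the electroactive material is still present but harder to reach quickly. A tighter hydrogel would do that, and gradual rearrangement at 45% humidity is one possible cause.

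However, the preparation is harsher than the shelf. Drying draws PVA chains together and encourages hydrogen bonding and crystallites, which room temperature soaking may not undo. Ethylene oxide processing adds warmth and humidity that can anneal this structure, and the gas can react with groups in the coating. A low-swelling gel has little spare water space to lose. Your arrays may well have been at 78% on the day they left aeration and stable ever since. In that case, shorter stocking times or refrigeration would achieve nothing. Simple slow wetting is less persuasive, since 24 hours is generous for a thin coating.

I'd use the follow-up on freshly coated arrays with no storage at all. Characterise eight, dry them all, sterilise and aerate four, then give both sets the same 24-hour soak and retest together. A similar drop in both implicates drying, a drop only after sterilisation implicates that cycle, and full retention in both points to real ageing. Let the eight already on the shelf reach their scheduled four-month and six-month tests, which will supply the slope.

An immediate processing loss is my moderately confident forecast. If it appears and the stored arrays stay level, six months is realistic once that step is fixed.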